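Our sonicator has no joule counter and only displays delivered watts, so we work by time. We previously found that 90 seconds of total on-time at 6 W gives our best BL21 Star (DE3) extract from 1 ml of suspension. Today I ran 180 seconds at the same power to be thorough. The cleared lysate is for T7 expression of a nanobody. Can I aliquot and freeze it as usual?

Incubate it for an hour at 37°C first, repeat your clearing spin, and freeze that supernatant. Dose equals watts times on-time in seconds, divided by milliliters, so you went from 540 to 1,080 J/ml. Skipping this incubation, called run-off, suits BL21 Star at your optimum. Doubling the energy reduces activity and makes run-off worthwhile, even with a T7 template.

How much you will regain is uncertain, so keep one untreated aliquot and compare soluble nanobody yields. Next time, return to 90 seconds and freeze right after clarification.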